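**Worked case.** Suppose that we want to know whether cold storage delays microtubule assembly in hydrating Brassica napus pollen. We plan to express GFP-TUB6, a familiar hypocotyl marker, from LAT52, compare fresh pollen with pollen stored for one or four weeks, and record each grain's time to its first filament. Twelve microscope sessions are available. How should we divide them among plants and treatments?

Any allocation assumes that the event can be seen, and here that assumption is borrowed from another kind of cell. When a label fails to stand out on its target, it fails in every replicate alike, and averaging cannot remove the error. If GFP-TUB6 stays dispersed in these grains, assembly will be recorded late or never in all three groups, and storage could seem to make no difference.

There is reason to suspect this. In the related Arabidopsis, tubulin fusions can leave grain arrays invisible, and neither pollen isoforms nor a strong promoter reliably helps. The explanation is unsettled and results vary between laboratories, so Brassica needs its own test.

Build LAT52::mCherry-MBD alongside the planned construct, since this MAP4 microtubule-binding domain can reveal arrays in both Arabidopsis grains and tubes. Reserve the first two sessions for comparing moderately expressing, normally fertile lines with immunostained wild-type pollen. Use the third to estimate variation among plants with whichever marker passes, filming from the dry state because assembly may begin within two minutes. Then spread independent plants across the remaining nine, with all three treatments in each session.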